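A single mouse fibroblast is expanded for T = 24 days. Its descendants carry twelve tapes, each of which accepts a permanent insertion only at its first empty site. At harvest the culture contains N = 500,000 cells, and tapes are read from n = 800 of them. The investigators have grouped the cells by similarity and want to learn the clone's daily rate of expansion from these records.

Begin with the population. Cells dividing at rate b and dying at rate d have expected number exp(rt), where r = b − d. Sampling a fraction ρ leaves a tree whose branching times identify r, although b, d and ρ cannot all be separated. Errors in those times therefore pass into r.

Now add the recorder. If tape j edits at rate k(j), a lineage stays blank until time t with probability exp(−Kt), where K is the sum of the rates. A nearly blank ancestor is thus probably an early one.

Because edits are ordered and permanent, an ancestor holds at most the prefix common to all its descendants. One misplaced cell can shrink that prefix to nothing. With the grouping frozen, an editing model would respond by moving divisions toward time zero, which resembles fast expansion. This explanation is untested, but re-dating a fixed UPGMA tree can more than double r. The procedure follows.

1. Let cells change places while dates are estimated. Run SciPhy in BEAST 2 with tape-specific rates, unequal insertion probabilities and origin 24. Allow up to roughly two weeks, or subsample randomly at some cost in precision.
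2. Failing that, build UPGMA from order-aware distances and multiply all branches by 24/H, where H is the root height. This imposes no ancestral prefixes. Fit a birth-death-sampling model to the fixed times. Dates may be early, tree uncertainty is omitted, and saturation or changing editing rates can break the scaling.
3. Estimate ρ as an effective parameter, and compare with a run at n/N = 0.0016. That value presumes uniform sampling, and imposing it can bias r.
4. Report r with its interval.
5. Compare exp(24r) with 500,000 and ln(2)/r with known fibroblast doubling times. Check both size and doubling time for time-varying fits also, since unrealistic early growth can reproduce N.

The last step matters because evidence on these growth errors is sparse, and their size and direction may vary between cultures.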